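Ten picograms of plasmid go into a zebrafish egg, followed by Cas9 to edit it. Grind up the whole embryo a day later and an active guide may seem useless. Probably only the copies in nuclei get edited, and you have mixed them with all the rest.

Now picture a tiny ball of cartilage, thawed straight into serum-free medium. Its outermost cells can die, probably from the sudden loss of surrounding protein. But most cells live inside, so overall viability looks reassuring. Each time, the unaffected material has outvoted the affected material.

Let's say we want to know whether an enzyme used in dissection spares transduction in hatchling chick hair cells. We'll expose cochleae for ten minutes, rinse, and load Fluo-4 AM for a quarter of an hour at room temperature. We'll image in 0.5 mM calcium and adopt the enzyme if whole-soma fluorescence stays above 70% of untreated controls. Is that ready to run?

Notice that we have put a pass mark on a total. If part of a total cannot fall, serious damage to the remainder may still pass. The cytosol is our vulnerable cartilage surface, and the untouched interior corresponds to bright puncta near the top of the cell. Imagine that they supply half the light. The cytosolic signal could then halve, we would read 75%, and we would approve an enzyme that had destroyed transduction.

So change the region first. Those puncta seem to be dye sequestered in organelles. They stay lit with the channels closed, and our gentle loading won't abolish them. Reslice each cell along its length and measure only the lower half, stopping just inside the basal pole. Include cochleae given 5 mM EGTA for five minutes before loading, to break the tip links. They should read about half of control, and you can judge the enzyme against both groups.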